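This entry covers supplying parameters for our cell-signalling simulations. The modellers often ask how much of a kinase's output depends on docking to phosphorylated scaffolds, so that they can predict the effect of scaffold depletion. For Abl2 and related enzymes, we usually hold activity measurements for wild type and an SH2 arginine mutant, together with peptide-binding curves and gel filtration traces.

Do not hand over the mutant-to-wild-type activity ratio until the mutant passes step 4. A folded SH2 mutant may have an altered kinase-activating surface, in which case the simulation could exaggerate the effect of removing scaffold. This concern rests on a single substitution in Fes, so assess each construct afresh.

1. List the SH2 residues that touch the kinase in an active-state structure or model. An autoinhibited structure may point you to the wrong face.

2. Collect ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains without ligand, so that differences cannot arise from occupancy. Keep pH, salt, temperature and concentration equal, because each can move peaks. Assign the backbone with ¹³C/¹⁵N protein if necessary.

3. Tabulate Δδ = √[ΔδH² + (0.14 × ΔδN)²], since good dispersion shows only that the domain folds. Take the nearly stationary peaks as background and flag values about two standard deviations higher. Include vanished peaks, which the formula misses.

4. Place the flags on the structure and compare them with your list. This is the deciding step. A mutant passes if changes stay within the pocket. Interface changes make it suspect, though charge effects can shift peaks without weakening the contact.

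5. For a suspect mutant, screen other pocket substitutions or measure ligand stimulation of purified wild-type enzyme. Either may give a cleaner estimate.

6. Introduce a bulky residue or charge reversal at the interface, verify normal peptide affinity and assay activity, to learn what the contact contributes. Start on the SH2 side, because kinase substitutions can harm catalysis directly. Adjacent charges may need reversing together.

7. For a salt bridge, reverse the partner charge too. Rescue supports the contact and argues against misfolding.

If only a suspect mutant is available, tell the modellers that binding could account for anything from none to all of its lost activity, and have them simulate that whole range.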